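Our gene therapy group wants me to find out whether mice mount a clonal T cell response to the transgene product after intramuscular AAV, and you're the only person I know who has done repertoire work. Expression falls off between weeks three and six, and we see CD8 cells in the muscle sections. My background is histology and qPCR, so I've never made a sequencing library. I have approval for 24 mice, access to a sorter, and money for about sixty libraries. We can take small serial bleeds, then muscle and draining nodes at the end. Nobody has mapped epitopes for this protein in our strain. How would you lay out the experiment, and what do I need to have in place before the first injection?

I'd pair bulk TCR beta sequencing with ELISpot, because expansion alone can't distinguish transgene from capsid responses.

1. Assign twelve mice to your vector, eight to a noncoding vector with matching capsid, production and dose, and four to vehicle.
2. Bleed before injection and at week three. Harvest muscle, nodes and spleen around week five, saving muscle for histology and qPCR.
3. Test splenocytes against overlapping transgene and capsid peptides, which requires no epitope mapping.
4. Sequence both bleeds and muscle from eight, four and two mice respectively (42 libraries). Judge changes from baseline against the noncoding group, since the vector preparation may expand clones even if capsid ELISpot is weak. Add sorted, transgene-peptide-activated CD8 cells and nodes from the eight transgene mice (16 more). Reactive clones enriched in muscle are your evidence.

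Before injecting, secure the peptides and control vector, book a core to make UMI-based libraries, and rehearse the sort and extractions.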